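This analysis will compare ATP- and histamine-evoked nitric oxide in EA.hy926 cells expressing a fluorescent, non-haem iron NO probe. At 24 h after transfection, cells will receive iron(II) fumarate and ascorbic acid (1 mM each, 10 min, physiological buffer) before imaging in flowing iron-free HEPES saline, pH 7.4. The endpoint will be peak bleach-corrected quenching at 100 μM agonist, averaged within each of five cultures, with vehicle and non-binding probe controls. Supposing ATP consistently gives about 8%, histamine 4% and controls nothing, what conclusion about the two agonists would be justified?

Quenching of this probe increases with NO concentration. A flat vehicle trace excludes perfusion artefacts, and a flat non-binding probe excludes agonist effects on the fluorophore itself, such as acidification. Both responses can therefore be read as NO.

Iron(II) with ascorbate can generate radicals, so could the recordings be coming from injured cells? To change the ranking, loading would have to remove at least half of the histamine response relative to that of ATP. The exposure lasts only ten minutes, the free iron is washed away before imaging, and both groups receive the same treatment. Both agonists also act mainly through phospholipase C, calcium release and eNOS, so general stress would tend to affect them together. Dying cells would be unlikely to sustain that pathway and give reproducible responses across five cultures while holding steady under vehicle. Loading injury is not a credible explanation for the difference.

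The comparison will use the five pairs of culture means, reporting the difference of about four percentage points with its confidence interval and a paired test. Because the probe is saturable and only one dose is used, the twofold ratio will be stated in terms of probe signal at that dose.

The justified conclusion is that both agonists evoke NO in EA.hy926 cells, and that at 100 μM ATP produces the higher NO peak, giving about twice the probe response of histamine.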